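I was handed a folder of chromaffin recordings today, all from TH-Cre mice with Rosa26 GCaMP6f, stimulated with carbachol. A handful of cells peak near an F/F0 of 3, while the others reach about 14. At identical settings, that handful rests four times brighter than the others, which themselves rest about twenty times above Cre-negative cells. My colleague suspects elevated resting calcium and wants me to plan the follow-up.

Blaming patchy TH-Cre expression would send me the wrong way. That concern applies to barely fluorescent cells, where autofluorescence may make up much of F0 and flatten the ratio. My small responders are the brightest cells, and everything sits far above the negative controls. I can use F/F0 as usual, and my colleague's reading makes sense: higher resting calcium would raise F0 and leave less room to rise. I will obtain Fmax with ionomycin in calcium-containing solution and compare F0/Fmax, expecting higher values in that handful if the idea is right.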